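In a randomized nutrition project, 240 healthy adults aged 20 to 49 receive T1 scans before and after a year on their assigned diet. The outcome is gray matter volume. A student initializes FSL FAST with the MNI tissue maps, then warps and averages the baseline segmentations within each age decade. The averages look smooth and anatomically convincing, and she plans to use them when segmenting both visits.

**1. Do convincing averages make sound priors?**

No. Averaging suppresses individual noise while retaining common errors. MNI initialization is enough to bias FAST, apparently toward excess white matter and too little gray. Grouping by age does not eliminate that inheritance.

**2. What should she do instead?**

She should segment the bias-corrected, extracted baseline brains in native space without priors and inspect them. Next she builds each decade's template through intensity scaling, rigid MNI alignment, and repeated nonlinear registration and averaging. She warps the new partial volume maps onto it and averages by tissue. Finally, she registers these priors to every scan and resegments, supplying them with `-A` and the transform with `-a`. Adding `-P` makes them count in the final classification too.

**3. How can she tell whether it helped?**

She needs manually labeled, held-out scans. For each tissue, she compares automatic and manual masks using Dice, 2|A∩B|/(|A|+|B|), and signed volume differences, also scoring prior-free and MNI-seeded runs. Limited evidence favors better gray matter labels, but accuracy of change between visits needs separate checking.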